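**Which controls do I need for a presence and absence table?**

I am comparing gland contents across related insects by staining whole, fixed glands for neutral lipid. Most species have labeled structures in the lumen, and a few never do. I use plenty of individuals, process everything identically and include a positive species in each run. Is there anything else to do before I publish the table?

**Best answer:** Your clear positives are finished, but the negatives need a test in which dye directly touches the secretion. Gland walls can differ among species in how much dye they admit. Your positive control checks reagents and imaging, and your replicates all share the same kind of wall, so neither detects this.

Puncture fixed glands from each negative species and stain again. Use transmitted light to confirm that the contents have not escaped, then image around the opening. Do the same to a positive species to show that handling preserves the structures. If luminal structures light up, mark them present.

If they do not, you need two more negatives before writing "absent." Differential interference contrast, preferably including live glands, should show nothing resembling the structures in your positives. Exposed contents should also stay unlabeled with a chemically different dye, such as LysoTracker Deep Red, though it is not lipid-specific. Mark conflicting results and species examined only intact as "unknown."

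There is little evidence on how common the problem is, so publish the intact, opened, label-free and second-dye results for each initially negative species. Even a confirmed negative may contain polar or finely dispersed lipid.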